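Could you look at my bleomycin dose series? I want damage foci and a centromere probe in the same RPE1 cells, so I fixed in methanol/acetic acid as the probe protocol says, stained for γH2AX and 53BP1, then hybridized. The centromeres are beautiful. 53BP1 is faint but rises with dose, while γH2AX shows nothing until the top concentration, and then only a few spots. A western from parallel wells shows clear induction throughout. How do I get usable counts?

The likely culprit is methanol/acetic acid before staining. It extracts histones, including H2AX, and preserves 53BP1 poorly, which fits your western. Those slides won't give reliable counts, so start with fresh cells and move the acid after the antibodies, since completed staining can survive it:

1. Fix in methanol for 5 minutes at −20°C, then wash in PBS.
2. Block and stain with primaries and secondaries as usual.
3. Refix in fresh 1:1 methanol/acetic acid for 20 minutes at −20°C, wash, and hybridize without pepsin.

Contrast may drop, results vary between labs, and survival through heat denaturation is uncertain. So pilot untreated, middle and top doses, comparing counts before acid and after FISH.

If foci are lost, use 4% formaldehyde, then 0.5% Triton X-100, stain, and post-fix in formaldehyde (10 minutes per fixation or permeabilization). Denature with the probe in 50% formamide mix at 78 to 80°C for 3 to 5 minutes. Go gentler if foci fade, or extend permeabilization or denaturation if centromeres are weak. If no condition suits both, image the foci first, record the coordinates, and relocate the cells after FISH.

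Count from z-stacks with fixed settings, at least 100 nuclei per dose per repeat, and record integrated γH2AX intensity too, since foci merge at high doses.

If you only need centromere positions rather than a particular chromosome, CREST serum or anti-CENP-A lets you skip FISH entirely.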